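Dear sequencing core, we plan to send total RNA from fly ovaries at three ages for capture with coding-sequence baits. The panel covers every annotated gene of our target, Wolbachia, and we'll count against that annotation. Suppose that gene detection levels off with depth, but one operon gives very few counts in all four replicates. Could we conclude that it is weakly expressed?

Thanks for the details. You're asking capture alone to remove an overwhelming background, and when an enrichment falls short, the leftovers can crowd out the signal and make counts misleadingly sparse.

That can happen when a eukaryote is captured from total RNA. Heavy multimapping rRNA may leave just 20-30% of its mapped reads countable, against about half after poly(A) selection. The cause is unknown and experience varies between labs, so check it in any eukaryotic project.

Your only target, however, is a bacterial endosymbiont, for which total RNA is the right input. Budget for about 90% coding reads, a figure you can confirm in our standard mapping report. With the operon baited and detection saturated, you could reasonably call its transcripts scarce. Please send the total RNA as planned.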